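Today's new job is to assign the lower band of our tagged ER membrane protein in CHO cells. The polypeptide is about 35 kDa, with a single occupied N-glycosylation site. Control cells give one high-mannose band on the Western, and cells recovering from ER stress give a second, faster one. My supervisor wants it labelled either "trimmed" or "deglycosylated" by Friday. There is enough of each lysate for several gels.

The hardest alternative to exclude is trimming down to one sugar. My instinct says that 203 Da would never show, but that assumes migration follows mass alone. With shape, charge and SDS binding involved, the GlcNAc left by Endo H can keep a protein like ours noticeably above its PNGase F product. There is little evidence on how general that is, so I need to test our gel.

I will split control lysate into untreated, Endo H and PNGase F portions, adding nonionic detergent after SDS denaturation so that PNGase F works. After complete digestion, I will load them in that order, then the stressed sample, aiming for fine bands of equal strength.

Everything hangs on whether the two digests separate on repeated runs. If so, alignment with PNGase F favours "deglycosylated", and a slightly higher band favours "trimmed". If not, I cannot choose from this blot.

I will also give the unknown PNGase F. Movement would confirm remaining glycan, but staying put would settle nothing, since a lone GlcNAc resists cleavage.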